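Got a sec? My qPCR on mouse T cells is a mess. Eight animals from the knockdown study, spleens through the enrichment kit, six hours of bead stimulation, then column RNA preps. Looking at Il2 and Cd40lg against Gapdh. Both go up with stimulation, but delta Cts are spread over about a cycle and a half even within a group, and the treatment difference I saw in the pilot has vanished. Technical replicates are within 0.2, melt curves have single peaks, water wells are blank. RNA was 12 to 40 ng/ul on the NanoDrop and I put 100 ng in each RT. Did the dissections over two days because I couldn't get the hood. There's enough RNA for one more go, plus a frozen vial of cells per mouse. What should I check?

Check for a day effect before using any more RNA. Your replicates and controls put the variation upstream of the qPCR, and Il2 at six hours is sensitive to timing and bead dose.

- Plot delta Ct by dissection day and treatment. If the days separate, include day in the analysis. If each group was done on its own day, you'll need a balanced repeat.

- Check the cells next, because variable T cell purity changes target signal relative to Gapdh, and Cd40lg comes mainly from CD4 cells. Thaw the vials together and stain a little for viability, CD3, CD4 and CD8, assuming they were frozen viably. If your knockdown could affect NK development, as CD47 knockdown can, add NK1.1 (NKp46 and CD122 in BALB/c), since immature NK cells can slip through pan-T kits even on a second pass.

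- Look at raw Gapdh Cts. Gapdh can rise with activation, and NanoDrop is shaky at your lower concentrations. Requantify by Qubit, then reverse transcribe everything together with DNase treatment and a no-RT control. Add two references, such as Tbp and Rpl13a, plus your knockdown target to confirm it worked.

If day or purity is responsible, rerunning the same RNA won't help. Have beads ready when you thaw, re-enrich or sort if needed, rest the cells for a few hours, and stimulate them all together at one bead per live T cell, with unstimulated controls.

If everything checks out, the pilot may have overestimated the effect. With four mice per group, that spread could easily hide a modest difference.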